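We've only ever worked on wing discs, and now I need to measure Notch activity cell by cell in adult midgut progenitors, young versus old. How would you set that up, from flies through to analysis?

I'd use the Notch reporter E(spl)mβ-lacZ with an independent progenitor marker, and measure individual nuclei in fixed guts. Expect high activity in enteroblasts and low but real activity in stem cells. The mβ reporter detects both, whereas the usual Su(H)GBE-lacZ (NRE-lacZ) suits enteroblasts but leaves stem cells at background.

1. Combine E(spl)mβ-lacZ with esg-GAL4 driving nuclear GFP. For enteroblasts alone, NRE-GFP with a red progenitor marker also works. Both reporters persist, so validate a destabilised version if you need current activity.
2. Compare mated females at about 7 and 40 days, kept at 25°C and flipped every two days. Stagger collections to dissect both ages together, aiming for 10 to 15 guts per age in each of three cohorts.
3. Feed 5% sucrose for a few hours before dissection to clear autofluorescent food. Fix intact guts in 4% formaldehyde for 45 to 60 minutes, longer than discs need.
4. Stain overnight at 4°C in PBS with 0.1% Triton and blocking serum for β-gal, GFP, Delta and Prospero, which lets you exclude enteroendocrine cells. Delta and nuclear Prospero can share a channel. Add secondaries and DAPI, then mount with spacers.
5. Image one defined posterior region, such as R4, since regions differ greatly. Take stacks through the nearer wall at 40x or 63x with 0.5 to 1 µm steps, using fixed settings that separate stem cells from background. If enteroblasts saturate, add a lower, cross-calibrated exposure.
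6. Segment nuclei in 3D on DAPI with Cellpose or StarDist, erode the masks to limit spillover, select esg-positive cells, and record background-subtracted reporter intensity and nuclear volume. Never classify on the reporter, since both types express it. Score small Delta-positive cells as stem cells and their Delta-negative progenitor neighbours as enteroblasts.
7. For each gut, calculate each cell type's proportion and median intensity. Plot continuous values, since an enteroblast threshold would discard the stem cell signal. Compare ages using guts as the units and cohort as a block.

Pilot with reporter-free flies at both ages to set the background, since autofluorescence rises with age. A week of adult-only Notch RNAi using GAL80ts should bring even the weak stem cell signal near background, confirming specificity. Intensity may not scale linearly with activity.

The main trap is that old guts accumulate misdifferentiated, polyploid cells that retain esg, Notch reporter expression and often Delta. Analyse small and large nuclei separately, so a change in cell composition doesn't pass for stronger signalling.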